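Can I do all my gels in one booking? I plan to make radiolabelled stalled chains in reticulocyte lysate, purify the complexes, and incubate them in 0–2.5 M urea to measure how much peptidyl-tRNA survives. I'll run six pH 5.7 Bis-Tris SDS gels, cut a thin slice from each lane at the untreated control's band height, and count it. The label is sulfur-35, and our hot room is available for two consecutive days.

Best answer: Decay won't trouble you over two days, because sulfur-35 has a half-life of nearly three months.

The risk in your schedule is that it commits every sample to being cut at a position borrowed from a differently treated control. When a protein is tethered to something else, its earlier conditions can influence how far it runs, even after denaturation. Sampling one location then makes movement look like disappearance.

For you, the tethered partner is tRNA and the location is the slice. A band running below the blade would give low counts, which you would record as urea-induced release or degradation. All six gels could agree, and you would have cut up the evidence.

On low-pH Bis-Tris gels, peptidyl-tRNA can run faster after intermediate urea concentrations. The cause isn't known, and the finding rests on one protein system, so treat it as a possibility for your reticulocyte complexes and spend the first day checking.

Run one complete urea series, with an RNase A-digested portion of each incubated sample alongside, and phosphorimage the uncut gel overnight. If the effect is present, the undigested bands should dip while the digests lie level at the free-chain position. That would identify a tRNA-dependent shift, which should not be read as cleavage or unfolding. On the second day, run the six gels and cut slices wide enough to cover the full range of peptidyl-tRNA positions while excluding free chain. If the pilot leaves too little room for that, image every gel and quantify each band where it lies.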